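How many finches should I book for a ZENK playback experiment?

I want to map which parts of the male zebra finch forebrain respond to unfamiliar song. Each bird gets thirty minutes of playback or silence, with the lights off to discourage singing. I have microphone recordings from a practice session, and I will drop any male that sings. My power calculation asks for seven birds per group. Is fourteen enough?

Probably not, because you need seven still birds per group. Playback can set half or more hopping even in darkness. Movement itself induces ZENK around the song nuclei, so your comparison could label movement areas as auditory.

Pilot under infrared video, estimate the fraction p that stay awake, silent and still, and test about n/p birds. At p = 0.5, that means fourteen for playback alone. The evidence for one half is thin, so use your own estimate, and check controls too.

Count hops, steps and wing movements, blind to treatment, during the session and the preceding hour. There is no validated stillness cutoff, so set one from resting controls before seeing sections. Then let it decide inclusion in both groups, since restless controls make noise that activates their own auditory areas.

Call a region hearing-responsive when still listeners exceed still controls, and analyze movers separately. Report exclusions, because calm birds may be less responsive. Simply masking movement areas would lose regions that respond to both hearing and movement.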